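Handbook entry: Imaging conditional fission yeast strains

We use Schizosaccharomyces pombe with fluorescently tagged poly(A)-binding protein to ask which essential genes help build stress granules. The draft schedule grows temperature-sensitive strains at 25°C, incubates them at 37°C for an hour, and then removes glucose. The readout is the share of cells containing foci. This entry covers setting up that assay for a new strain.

The hour at 37°C needs attention, because in budding yeast that treatment alone can suppress starvation-induced granules and make an irrelevant gene look necessary. The evidence is limited and the timings are not established for fission yeast, so calibrate first.

1. Warm wild type for 0, 10, 20, 30 and 60 minutes, then wash with or without glucose. Starved samples are essential, since fed cells cannot reveal suppression.
2. Score at a fixed time when unheated cells respond well. Subtract the fed percentage with foci from the starved percentage to discount foci caused by heat.
3. Keep only holds that leave this difference near its unheated value. Try 10 minutes first, resuspending in medium already at 37°C so that warming is immediate.
4. If wild type responds poorly, reduce the heat. Extra starvation may let granules dissolve.
5. Run both strains with and without the shift, because the mutant must lose more of its response than wild type does.
6. Confirm inactivation before trusting a negative. An hour at 33°C is the budding yeast fallback, but it needs its own calibration here.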